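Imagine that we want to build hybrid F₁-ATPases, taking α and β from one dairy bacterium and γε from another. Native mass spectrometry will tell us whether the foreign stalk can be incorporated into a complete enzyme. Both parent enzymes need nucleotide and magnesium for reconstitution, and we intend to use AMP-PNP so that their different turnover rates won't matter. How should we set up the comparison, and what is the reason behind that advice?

A complex with n pairs has mass M(n) = M(γε) + n × M(αβ), adjusted for tags and ε loss. After assigning charges, we recognize a complete ring at n = 3.

That signal requires compatible subunits, a suitable nucleotide and survival during measurement. Its absence therefore cannot single out incompatibility. Indeed, matched Acetobacterium woodii subunits reach only n = 2 in spectra with AMP-PNP, although ATP, ADP and ATPγS give n = 3.

The mechanism is unknown. The third pair might enter poorly, or finished rings might break in the instrument. Success with ADP does exclude a need for ATP hydrolysis. Results differ from lab to lab, and extension to dairy species is unestablished, so we must test each requirement.

To test the nucleotide, run each parent with the candidate, with ATP and with none. To favour survival, retain nucleotide and magnesium and use identical, gentle settings. To examine an absence, try size-exclusion chromatography that preserves control rings and separates n = 2 from n = 3. We should start with ADP and score hybrids once both parents show complete rings with it.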